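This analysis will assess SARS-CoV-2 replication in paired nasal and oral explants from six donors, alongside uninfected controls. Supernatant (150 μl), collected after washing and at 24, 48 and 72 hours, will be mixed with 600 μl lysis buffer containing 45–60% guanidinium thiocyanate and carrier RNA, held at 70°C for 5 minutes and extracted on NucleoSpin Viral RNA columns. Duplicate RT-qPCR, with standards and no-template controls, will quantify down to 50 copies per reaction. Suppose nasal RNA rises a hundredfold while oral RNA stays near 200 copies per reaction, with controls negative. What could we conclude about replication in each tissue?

At face value, this result would show replication in nasal tissue and no detectable replication in oral tissue. A hundredfold rise over the post-wash sample requires new viral RNA, since leftover inoculum is unlikely to supply an increase of that size. A flat signal near 200 copies is what residual input virus could produce, and negative controls argue against contamination.

One concern is that heating might destroy RNA and conceal a small oral increase. However, five minutes at 70°C in concentrated guanidinium is a routine lysis condition. RNases are denatured, carrier RNA supports recovery, and the short targets used in RT-qPCR tolerate modest fragmentation. Every sample also receives the same treatment, so any proportional loss cancels from the fold change. Even losing half the RNA would leave a tenfold rise looking tenfold. Loss could hide growth if it pushed samples below the measurable range, but the oral values are about four times the quantification limit, where a rise would be visible. The nasal increase shows that the same workflow can register one.

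The first reading therefore stands. We will plot each donor's change from the post-wash baseline and compare tissues within the six pairs. We will conclude that the nasal explants support replication, whereas the oral explants show no measurable net release of new viral RNA over 72 hours under these conditions.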